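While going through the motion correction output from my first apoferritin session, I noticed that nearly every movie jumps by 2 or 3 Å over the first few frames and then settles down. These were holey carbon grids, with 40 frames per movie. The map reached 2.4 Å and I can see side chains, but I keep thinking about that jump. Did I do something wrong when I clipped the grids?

No, that jump is normal beam-induced motion, and 2 or 3 Å is modest. The first few electrons per Å² release stress trapped in the ice during freezing, and the ice and carbon flex before settling. A loose grid is more likely to drift throughout the exposure. Reaching 2.4 Å in your first session suggests your clipping was fine.

The jump does blur the frames with the least radiation damage, so you may be able to recover a little more resolution:

1. Keep all 40 frames and check that dose weighting was on.
2. Run CTF refinement, including per-particle defocus, beam tilt and anisotropic magnification, since these often matter at this resolution.
3. Run Bayesian polishing in RELION or reference-based motion correction in cryoSPARC, then refine again. Both track individual particles and weight frames by the signal they contain, so you needn't discard the early ones yourself. Expect the first frame or two to get low weights at high resolution.

If a future project needs less motion, all-gold grids such as UltrAuFoil are the most useful change, along with thin ice and a beam that touches the foil all around the hole. I'd only revisit clipping if you see bent grids, many torn squares or drift that persists after the stage has settled.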